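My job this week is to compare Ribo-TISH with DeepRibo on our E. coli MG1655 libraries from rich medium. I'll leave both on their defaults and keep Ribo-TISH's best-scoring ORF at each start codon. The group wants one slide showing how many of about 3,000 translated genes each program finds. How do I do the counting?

The usual way is to accept any overlap or a matching stop, but neither considers length. Set up like mine, Ribo-TISH often returns little fragments within genes, and an in-frame fragment has the gene's stop automatically. I'd be presenting scraps as genes found.

So I'll ask for one same-strand prediction that spans at least 70% of the coding region, with at least 70% of its own length inside that region. For each program, that means:

`bedtools intersect -u -s -f 0.7 -r -a mg1655_translated.bed -b orfs.bed | wc -l`

Dividing by my gene total gives sensitivity. Then I'll swap in `-f 0.01` and `-f 0.9`. I expect Ribo-TISH to look about ten times better at 1% than at 70%. DeepRibo's precision-recall area should hardly change, though I still need to see whether its gene counts hold steady.

Wherever there's a sharp drop, I'll pull up a handful of the lost genes. Short calls inside them mean truncation, while neighbors or overlong calls mean some other mismatch. The slide gets the 70% counts, with the rule in the caption.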